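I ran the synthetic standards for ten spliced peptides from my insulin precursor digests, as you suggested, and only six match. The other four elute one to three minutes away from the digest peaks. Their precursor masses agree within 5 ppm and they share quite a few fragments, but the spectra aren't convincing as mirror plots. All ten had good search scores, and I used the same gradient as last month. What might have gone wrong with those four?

Those four were most likely assigned the wrong sequence. Spliced searches contain many candidates with identical or nearly identical masses, so a close relative of the real peptide can score well and share many fragments. Residues may be in a different order, or the composition may differ without changing the mass, as with asparagine versus two glycines. Leucine and isoleucine swaps also shift retention, although their spectra usually look alike.

The next possibility is an ordinary peptide carrying a modification your search omitted. With insulin sequences, check cysteine oxidation, disulfide-linked fragments and deamidation. If the four contain cysteine, reduce and alkylate the digest and standards identically. Look in the no-enzyme control too, because synthesis impurities can mimic splicing.

Retention drift is possible if you are comparing against last month's runs, but six matching standards make it less likely, and it would not explain the poor mirror plots. Different collision energies or a co-isolated ion could, so compare the same charge state at the same settings and check that the fragments rise and fall together.

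The quickest decisive test is to spike each standard into the digest at roughly the native peak's intensity. Run the digest alone, the mixture and then the standards, using targeted MS/MS with blanks between. Two peaks in the mixture mean different molecules. One larger, symmetrical peak, together with matching spectra from the separate runs, supports the assignment. Use a shallower gradient if you see a shoulder.

For any that separate, confirm that the standard's own spectrum fits the sequence you ordered, then search the digest again with those modifications and common contaminants included. Inspect the top five to ten candidates for fragments that distinguish them, especially around the junction, and favour an unspliced explanation if it fits equally well. Order new standards only where a clear alternative emerges. Otherwise, report the six as confirmed sequences and leave these four unassigned.

If your substrate is synthetic, check it undigested for faulty precursors, especially deletions, before calling the six spliced. The proteasome can cut these into peptides that match your standards yet are absent from the no-enzyme control. Exclude products sharing their junctions, and confirm key ones with independently synthesised substrate.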